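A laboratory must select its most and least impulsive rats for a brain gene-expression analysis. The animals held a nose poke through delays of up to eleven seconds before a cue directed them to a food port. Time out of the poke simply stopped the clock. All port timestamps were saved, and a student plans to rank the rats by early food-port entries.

**Why might this ranking select the wrong rats?**

It misses responses that are started and canceled. These are several times commoner than completed ones, so a rat that keeps pulling out could appear patient.

**What should the student score?**

Count quick withdrawals and returns before the cue, without a food-port visit, as premature initiations. Divide initiations and early entries separately by each rat's trial count, allowing repeats within trials.

**What should guide selection?**

Use both rates, examining long holds separately, because easy, short waits can dilute differences.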